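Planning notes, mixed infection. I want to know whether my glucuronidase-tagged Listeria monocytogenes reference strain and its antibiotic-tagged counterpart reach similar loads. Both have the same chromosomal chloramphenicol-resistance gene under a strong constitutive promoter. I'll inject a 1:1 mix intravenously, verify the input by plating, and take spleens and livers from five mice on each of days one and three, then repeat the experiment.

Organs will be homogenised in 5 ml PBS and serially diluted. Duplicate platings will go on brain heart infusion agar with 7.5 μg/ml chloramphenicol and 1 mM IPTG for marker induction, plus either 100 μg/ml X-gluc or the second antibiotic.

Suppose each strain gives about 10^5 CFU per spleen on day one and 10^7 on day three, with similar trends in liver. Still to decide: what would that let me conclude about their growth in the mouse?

Let's start with what each plate counts. Both strains grow on X-gluc, where we score blue colonies as the reference, while the second antibiotic selects its counterpart. The white colonies give us a built-in check on that second count.

Could the agar suppress bacteria stressed by the host? Chloramphenicol resistance is constitutive, so both strains arrive already protected, and IPTG and X-gluc are essentially harmless at these concentrations. A shared, steady recovery loss would cancel from both the strain ratio and the fold increase. To fake the rise, recovery would have to improve a hundredfold between days, which is implausible. The second antibiotic requires induction, but a substantial loss there would show as fewer resistant colonies than white ones.

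We could therefore conclude that the strains reach similar loads and show similar net growth during mixed infection, with no appreciable disadvantage from either tag relative to the other. In spleen, both rise about a hundredfold in 48 hours, equivalent to 6.6 net doublings, or roughly one every seven hours, and the liver trends agree. That rate combines division, killing and movement between organs. We'd report each mouse's strain ratio divided by the input ratio, expecting values near one.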